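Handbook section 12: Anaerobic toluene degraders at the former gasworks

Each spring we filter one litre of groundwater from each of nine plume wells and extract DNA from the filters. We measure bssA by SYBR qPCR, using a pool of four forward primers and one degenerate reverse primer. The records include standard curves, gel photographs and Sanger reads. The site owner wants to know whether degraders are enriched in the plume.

Most people first check the band and Sanger match, then call the count conservative. However, SYBR also counts unrelated products, which can share that band and be individually too rare to disturb the trace.

1. Assay uncontaminated wells on site, because values near their background do not show enrichment.
2. Deep-sequence high, low and background products to learn what was counted. Put adapters on all five primers, keeping their proportions to mimic the assay.
3. Merge, quality-filter and cluster reads at 97% identity. Search a general nucleotide database so unrelated genes are recognised.
4. Screen at 70% identity and coverage against bssA. Similarity can mislead, so check annotations and a tree with verified references and pyruvate formate lyase.
5. Multiply counts by target reads divided by all filtered reads, with and without unresolved reads as target. This only tests sensitivity, since library preparation shifts proportions.
6. If that fraction is low or enrichment disappears, redesign primers around confirmed local sequences and retest.
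7. Measure benzylsuccinates, because genes show only potential.

Label unsequenced results as apparent copies that may be inflated.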